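When does "nothing detected" mean "nothing yet"?

Reactive ceramics for bone repair can leave red blood cells intact for an hour, yet burst many within a day, possibly by gradually changing the surrounding liquid. The customary short test calls them harmless.

Rare sugar-binding proteins displayed on phage gain ground only modestly with each round of selection, perhaps because they bind weakly. After the usual three rounds they are still too scarce to find. Both tests stop while an effect is building.

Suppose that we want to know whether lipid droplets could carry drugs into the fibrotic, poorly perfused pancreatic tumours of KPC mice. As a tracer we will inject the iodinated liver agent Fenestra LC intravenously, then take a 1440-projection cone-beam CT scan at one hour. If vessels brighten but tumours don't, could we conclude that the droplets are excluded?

This plan also judges capacity from one early endpoint, at which a low rate is indistinguishable from zero.

| Case | Gradual process | Cutoff | False verdict |
|---|---|---|---|
| Ceramic | Cell damage | One hour | Harmless |
| Phage | Enrichment | Three rounds | No binders |
| Tumour | Tracer uptake | One hour | Impenetrable |

We would underestimate delivery, and might abandon a useful carrier. The cases share a logic only, so the right interval has to come from knowledge of the tumour.

Fenestra LC does accumulate in KPC tumours, for unknown reasons. At 24 hours they are patchily enhanced, from kidney level up to roughly liver level, and contrast is still detectable at six days. Give the supplier's dose, scan at 24 hours, and confirm uptake by scanning the excised tumour beside liver, spleen and kidney. Test the actual drug carrier separately, with a late reading too.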